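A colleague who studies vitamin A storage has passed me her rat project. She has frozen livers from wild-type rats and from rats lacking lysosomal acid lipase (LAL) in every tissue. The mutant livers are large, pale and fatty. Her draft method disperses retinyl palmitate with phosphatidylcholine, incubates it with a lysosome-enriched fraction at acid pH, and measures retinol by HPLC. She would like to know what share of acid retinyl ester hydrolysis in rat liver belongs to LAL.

Phosphatidylcholine (PC) is the only phospholipid in her substrate. LAL works poorly without negatively charged phospholipids, but liver has other acid lipase activity that does not need them. The mutants could look almost normal, and we would wrongly dismiss LAL. That expectation rests on limited mouse evidence, so I need to test it in rats.

1. I will make two emulsions, adapting a triolein recipe with 300 µM retinyl palmitate as my starting point. The one for LAL gets 45 µM PC/phosphatidylinositol (3:1 molar) plus 17 µM bis(monoacylglycero)phosphate. The other gets 45 µM PC alone, to favour the remaining lipases. This choice matters more than anything below.

2. I will check lysosomal marker enrichment in both genotypes, since fatty liver fractionates badly.

3. After drying the lipids, I will sonicate them into 100 mM sodium acetate, pH 4.5, and add 5% fatty-acid-free albumin, shielding the retinoids from light.

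4. Every pilot preparation will meet both emulsions with vehicle, with 20 µM Lalistat 2 to block LAL, and with 20 µM orlistat to block lipases broadly. I will combine equal volumes of substrate and sample (50 µg protein) for one hour at 37 °C. Detergent must match throughout, because Triton X-100 lowers activity.

5. Subtracting the Lalistat rate from the vehicle rate estimates LAL. I will report that and the remainder as retinol released per hour per milligram, naming the emulsion, because the share depends on it.

6. I will look for a wider genotype gap with the charged lipids, little Lalistat effect in mutants, and loss of most activity with orlistat in both groups.

7. The pilot difference Δ and standard deviation SD will set the group size, at about 16(SD/Δ)² + 1 for 80% power. If Δ is close to zero, I will revisit the emulsion or compare Lalistat-sensitive rates, since extra rats would not help.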